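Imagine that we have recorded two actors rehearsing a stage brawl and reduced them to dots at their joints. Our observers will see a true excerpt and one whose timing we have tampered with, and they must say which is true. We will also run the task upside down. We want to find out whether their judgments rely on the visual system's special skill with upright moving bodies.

Most of you would begin by running one arm early and a leg late, keeping each limb intact. Surely that isolates the whole-body perception that inversion harms? Yet it gives about the same threshold either way up. The likely reason is that good limbs still make a convincing person, so inversion degrades both choices alike.

Instead, put the wrist out of time with its own elbow and shoulder. Drop the head and keep three random limbs in every figure. Take independent excerpts of length S, about 1.5 seconds. Now draw three offsets between −kS/2 and +kS/2, where k sets the strength. Hand them to the first limb's three joints, then shuffle the same numbers for each remaining limb. Every limb is broken, but none lags on average.

Find the k giving 75 percent correct in each orientation, flipping both choices together. Expect it to be about twice as large upside down. This rests on limited evidence from fights drawn with short-lived dots, so for lone walkers or continuously visible dots, try both schemes first.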